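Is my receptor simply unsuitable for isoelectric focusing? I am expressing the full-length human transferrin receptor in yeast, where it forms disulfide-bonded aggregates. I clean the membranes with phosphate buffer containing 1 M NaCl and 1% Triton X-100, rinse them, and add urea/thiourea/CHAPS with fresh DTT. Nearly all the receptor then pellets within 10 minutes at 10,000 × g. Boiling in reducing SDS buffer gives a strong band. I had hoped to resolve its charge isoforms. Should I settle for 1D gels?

Try a preparation that has never seen Triton before giving up. That detergent can enlarge aggregates lodged in membranes, possibly by letting their transmembrane segments adhere to each other. They then sediment quickly and need SDS or guanidine plus reductant, which fits your description. Rinsing the Triton away is unlikely to undo this.

Make fresh membranes with no detergent in either the lysis buffer or the washes. You can keep the salt wash to remove peripheral proteins, provided you rinse the salt out. Then add 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT as one complete mixture, using about 0.5 mL per gram of wet cells. Rotate for an hour at room temperature and centrifuge at 16,000 × g for 45 minutes at 20°C.

The effect is known from very few proteins, so run a Triton-washed aliquot alongside. Boil both final pellets in 4% SDS with DTT and blot them against equal proportions of their supernatants. If omitting Triton moves the receptor into solution, add ampholytes to 0.5% and try focusing it.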